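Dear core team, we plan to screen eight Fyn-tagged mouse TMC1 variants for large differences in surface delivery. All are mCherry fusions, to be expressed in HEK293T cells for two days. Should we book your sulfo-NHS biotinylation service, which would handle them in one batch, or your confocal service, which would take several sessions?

The first option detects a protein only if a reagent can reach particular residues, so sheltered residues make it look scarce. Plant microscopists meet this when an antibody leaves parts of an oat grain blank although its polysaccharide target is there, probably beneath acetyl groups.

Here the residues are outer lysines. Mouse TMC1, unlike mouse TMC2, biotinylates poorly even at the surface, probably because they are inaccessible. You could lose well-delivered variants.

Please book the confocal. Cotransfect EGFP-CAAX to mark the plasma membrane, and supply surface-targeted and ER-retained controls. We will pick cells blind and compare thresholded Manders overlap across independent transfections. Afterwards, confirm your leaders against the retained control by plasma membrane isolation and blotting, normalised to Na/K-ATPase.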